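Can a model fit well and still tell the wrong story? Some molecular energy models add interactions to fixed single-atom energies. Set those energies from the training average, and test errors look fine, yet an unsampled barrier can become an energy drop, probably because the fit never builds a deep binding well.

Or take brain imaging during learning. Confidence rises with an option's value, and both track prefrontal activity. Leave confidence out, effectively fixing its contribution at zero, and value can collect credit for both. In each case, a decision made before fitting reappears disguised as a finding.

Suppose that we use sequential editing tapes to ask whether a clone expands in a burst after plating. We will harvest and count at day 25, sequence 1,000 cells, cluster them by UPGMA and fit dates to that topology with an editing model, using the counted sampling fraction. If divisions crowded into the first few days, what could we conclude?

Ask what this analysis is forbidden to change, because any error there must be expressed elsewhere. The topology stands where the atomic energies stood, and the dates are the fitted interactions. An ancestor can carry only the leading edits that all its descendants share, so misplaced cells probably force barely edited, very early ancestors. The analogies don't supply that direction. It is a particular, thinly documented finding that re-dating a fixed UPGMA topology can more than double inferred growth. Our burst could be an artefact.

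Before claiming it, infer topology and times jointly. Simple rescaling is the fallback for overall growth, although its dates may also run early. Estimate the sampling fraction, since fixing it can bias growth as well. Finally, compare the implied population with the count, and compare the early doubling time, ln(2) divided by the net growth rate, with what these cells can achieve.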